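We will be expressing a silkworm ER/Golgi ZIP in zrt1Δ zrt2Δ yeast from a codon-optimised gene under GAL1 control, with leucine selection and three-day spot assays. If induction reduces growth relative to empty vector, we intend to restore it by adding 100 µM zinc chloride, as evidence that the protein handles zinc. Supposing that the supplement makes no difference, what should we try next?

Many people would first suspect poor translation of an insect gene, but you have already dealt with codon usage. Consider instead that your rescue tests just one side of a two-sided change. When a carrier moves its cargo within a cell, the donor compartment may run short or the recipient may be swamped. Topping up the supply can correct only the former.

Your supplement assumes that the ER and Golgi are going hungry. Yet even without its main zinc importers, yeast can be held back by an organellar ZIP that seems to release too much zinc into the cytosol. This is known for only one transporter, so yours needs testing. Still, an ineffective supplement wouldn't show that the protein is inactive, and 100 µM may be too little to reveal sensitivity either.

Try taking zinc away next. Pour galactose plates with 20 µM TPEN, which crosses membranes, and spot both strains on these and on plain galactose. If the vector strain does poorly, repeat with less. You are looking for stronger growth of the silkworm ZIP strain itself, since two equally inhibited strains prove nothing. That would point towards cytosolic excess, as further zinc deprivation shouldn't cure depletion or lighten the cost of expression.

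You can add a 3 mM ZnCl₂ plate, but give it lower priority, because a sick strain may get sicker for unrelated reasons. If TPEN does rescue, strengthen the case in induced cultures with a ZRT1 promoter-luciferase reporter and an alkaline phosphatase assay on equal amounts of lysate protein. Both signals should fall below the vector's if zinc is moving from the secretory pathway into the cytosol.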